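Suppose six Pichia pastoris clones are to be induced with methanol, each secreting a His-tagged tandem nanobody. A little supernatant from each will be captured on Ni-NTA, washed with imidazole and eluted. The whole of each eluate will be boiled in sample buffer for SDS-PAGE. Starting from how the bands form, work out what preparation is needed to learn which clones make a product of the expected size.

A band's position reflects polypeptide size, and its staining reflects protein amount. The yellow pigment that can accompany Pichia nanobodies through Ni-NTA leaves those bands readable. It matters when the sample must be pigment-free, and then the resin gets 20 column volumes of 1% LDAO detergent followed by 30 of plain buffer.

Here, each eluate goes entirely into a check of expression and size, so pigment cannot change the answer. It follows that ordinary washing is sufficient. Wash with 20 mM imidazole, elute with 300 mM, and choose the clones with a band at the expected position.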